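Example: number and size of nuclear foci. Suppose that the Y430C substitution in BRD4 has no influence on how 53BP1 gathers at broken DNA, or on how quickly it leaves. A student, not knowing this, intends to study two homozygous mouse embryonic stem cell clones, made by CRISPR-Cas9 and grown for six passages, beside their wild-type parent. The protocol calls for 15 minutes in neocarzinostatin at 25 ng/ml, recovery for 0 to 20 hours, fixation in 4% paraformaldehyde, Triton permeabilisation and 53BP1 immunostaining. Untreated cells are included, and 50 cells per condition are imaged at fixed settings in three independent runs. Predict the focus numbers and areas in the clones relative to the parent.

With the substitution neutral, a difference would need another source, such as an extra chromosome 11, which cultured mouse stem cells sometimes acquire. Six passages represent roughly 20 to 25 doublings. A variant starting at 1 percent and gaining 5 to 10 percent per doubling would reach only about 3 to 10 percent of the culture. Taking over would require a much greater advantage or an already trisomic founder, and a shared artefact would need both clones to be affected.

Even complete trisomy adds only about 2 percent more DNA to break, turning 20 foci into roughly 20.5. Gene dosage could have larger effects on repair, but the 53BP1 gene itself lies on chromosome 2, and nothing here suggests an abnormal karyotype. By comparison, cell-cycle position changes DNA content up to twofold, and a mean from 50 cells carries roughly 5 to 10 percent uncertainty. Neocarzinostatin acts within minutes and is short-lived, so all lines begin their hours of repair from a comparable pulse.

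Both clones should therefore match the parent in focus number and area at every time point, within experimental scatter. Untreated cells should show a few foci. Numbers should peak within roughly the first hour or two, then fall towards baseline by 20 hours, with the remaining foci often larger, equally in all three lines.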